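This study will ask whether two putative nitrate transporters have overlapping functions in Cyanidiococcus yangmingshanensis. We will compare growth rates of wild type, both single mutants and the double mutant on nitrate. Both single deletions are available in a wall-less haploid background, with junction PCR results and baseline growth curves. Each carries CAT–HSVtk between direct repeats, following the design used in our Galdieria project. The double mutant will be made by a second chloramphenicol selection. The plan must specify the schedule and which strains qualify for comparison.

We will recover a marker-free parent using 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU, about 41 µM) in place of the ganciclovir used for Galdieria. HSVtk drugs do not transfer reliably between these genera. Ganciclovir inhibits CAT–HSVtk Cyanidiococcus only weakly, leaving rare recombinants outnumbered. A parent that remained chloramphenicol resistant would pass the second selection without acquiring the second deletion, and we would have no dependable double mutant. In contrast, HSVtk activates 5-FdU to 5-FdUMP, which kills by blocking thymidylate synthase.

**Cultures.** The single mutant and wild type will each be grown with and without 5-FdU in liquid MA lacking chloramphenicol. We will verify that the reagent is floxuridine, as distinct from 5-fluorouracil or 5-fluoroorotic acid. Since the dose and schedule derive from only one haploid background, we will include a twofold series centered on 10 µg/mL.

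**Day 7 decision.** A dose will be accepted if most marker-bearing cells have died and wild type survives. If no dose does more than delay growth, we will evaluate another HSVtk substrate before changing markers.

**Recovery.** Apparently dead cultures will remain under incubation. The schedule allows about 21 days from the start of treatment for outgrowth, after which clones will be isolated.

**Eligibility.** A clone will qualify as a parent only if flanking PCR shows excision, cassette-specific PCR is negative, and chloramphenicol sensitivity is restored. Survival alone will not count, because it could reflect an HSVtk mutation.

**Growth comparison.** After making and genotyping the second deletion, we will remove the remaining cassettes in the same way, so that all compared strains are marker-free. Growth rate will be the slope of the natural logarithm of optical density against time during exponential growth. A double-mutant defect greater than the single defects together predict will support overlapping function.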